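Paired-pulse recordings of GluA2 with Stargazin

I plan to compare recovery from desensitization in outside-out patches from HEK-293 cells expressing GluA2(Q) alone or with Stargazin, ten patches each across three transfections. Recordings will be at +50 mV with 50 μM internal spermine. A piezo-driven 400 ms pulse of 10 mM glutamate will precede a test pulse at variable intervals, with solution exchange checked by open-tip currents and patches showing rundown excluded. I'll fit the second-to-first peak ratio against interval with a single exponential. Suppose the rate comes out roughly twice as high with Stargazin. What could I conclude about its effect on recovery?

At face value, Stargazin doubles the rate at which GluA2 leaves desensitization. That reading assumes each recovered receptor responds to the second pulse just as it did to the first.

Receptors bound to Stargazin, however, can shift into a higher-activity mode during hundreds of milliseconds of glutamate, and this potentiation can outlast the pulse. Your second peak would then reflect both recovery and enhancement. GluA2 alone would not share the effect, and recording at +50 mV with spermine favours the Stargazin-bound receptors that show it. As a rough illustration, 30% potentiation brings the ratio to 0.5 about 1.4 times sooner with no change in recovery rate, which is a substantial part of your difference.

Look for ratios that overshoot 1 and then subside, extending the intervals to several seconds. Fit recovery together with a decaying potentiation term, starting from the steady-state level, and repeat with a conditioning pulse of roughly 50 ms.

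You can conclude that the response returns sooner with Stargazin, but this fit does not establish that exit from desensitization is twice as fast.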